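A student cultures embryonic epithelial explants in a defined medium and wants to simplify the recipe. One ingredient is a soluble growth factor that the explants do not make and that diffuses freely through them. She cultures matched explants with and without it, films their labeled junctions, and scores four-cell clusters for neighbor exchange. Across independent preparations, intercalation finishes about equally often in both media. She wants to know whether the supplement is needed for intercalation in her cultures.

**Question 1. When can normal intercalation after tissue-wide removal of a protein be misleading, and is this such a case?**

It can mislead when the protein acts at contacts between particular cells, as an adhesion protein does. Competing junctions may respond to relative adhesion, so removing the protein everywhere can preserve a balance that removing it from selected cells would upset. One then needs mosaics, scored by which rearranging or surrounding cells are mutant. Her factor, however, comes from the medium and diffuses freely. Adjacent cells share the same supply, and none produces its own. Omitting it from the whole dish tests exactly the change she intends to make.

**Question 2. How should she analyze the movies?**

She should proceed with the usual comparison between media. With the treatment labels hidden, she selects clusters from the opening frames and scores them at the time when supplemented controls have finished rearranging. Each cluster is recorded as retaining its original junction, paused at a four-way vertex, completed, or abnormally sorted. For each explant, she divides defective clusters by all clusters scored. She then averages the explants for each medium within a preparation, takes the difference between media, and reports the mean difference across preparations with a confidence interval. Clusters from one explant share conditions and should not be counted as independent replicates. She has no need to generate clones or classify cells by genotype.

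**Question 3. What may she conclude?**

If the interval excludes an increase in failure large enough to affect her work, she can write, "The added factor was not required for completion of intercalation under these culture conditions," and omit it from this assay. If the interval is too wide, more independent preparations are the right remedy, because the remaining uncertainty concerns precision. Her conclusion covers the culture period and the outcome she measured. It does not address what the factor may do earlier in the intact embryo.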